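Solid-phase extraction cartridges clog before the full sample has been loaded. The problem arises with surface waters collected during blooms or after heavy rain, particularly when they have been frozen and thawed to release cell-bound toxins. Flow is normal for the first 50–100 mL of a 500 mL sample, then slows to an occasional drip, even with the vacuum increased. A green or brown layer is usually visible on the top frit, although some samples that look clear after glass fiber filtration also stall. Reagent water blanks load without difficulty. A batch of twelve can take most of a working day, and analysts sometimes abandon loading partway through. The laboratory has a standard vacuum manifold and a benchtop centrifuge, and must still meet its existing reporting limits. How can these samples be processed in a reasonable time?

Remove the solids before loading, and load less water. The likeliest cause is cell debris and fine silt blinding the frit. Samples that look clear but still stall probably contain colloids and mucilage released by thawing, which pass through glass fiber.

1. Load only what the reporting limit needs. Taking 100 mL to a final 0.2 mL gives the same enrichment as 500 mL to 1 mL. It also concentrates the matrix just as much, so check ion suppression if you use LC-MS.
2. After lysis, add any surrogate and centrifuge at 3,000 to 4,000 × g for 15 to 20 minutes.
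3. Pass the supernatant through glass fiber, then a 0.45 µm membrane checked for toxin recovery, such as regenerated cellulose.
4. Extract the pellet and filters with a few milliliters of 75% methanol to recover retained toxin. Add this back, keeping methanol below about 5%.
5. Use a wide, coarse-particle polymeric cartridge, such as 6 mL with 200 mg of 60 µm sorbent. Load at 5 to 10 mL/min under gentle vacuum, because pulling harder compacts the deposit.

To locate a stubborn blockage, run 100 mL portions of one sample with and without membrane filtration. If filtration restores flow, fine particles are responsible. If both stall, suspect dissolved polymers and split the sample between two cartridges, combining the eluates.

For heavy blooms, it is often easier to filter before freezing, while the cells are intact. Extract the filter separately, pass only the filtrate through the cartridge, and sum the results. If the full 500 mL is essential, 47 mm extraction disks are the fallback, although they need holders.

When a cartridge does stall, weigh the bottle to establish the volume loaded, and adjust the result and reporting limit accordingly. Before adopting the change, verify recovery with spiked bloom and runoff samples at the reporting limit, watching hydrophobic toxins most closely. A batch of twelve should then take roughly two to three hours.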